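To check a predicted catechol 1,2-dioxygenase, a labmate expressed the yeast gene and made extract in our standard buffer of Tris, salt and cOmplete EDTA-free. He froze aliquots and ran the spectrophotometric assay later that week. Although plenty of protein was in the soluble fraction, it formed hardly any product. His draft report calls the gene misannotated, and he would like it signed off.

I would mark this result inconclusive. That inhibitor cocktail can almost silence a working enzyme of this kind, and freezing can inactivate it too. Whether his protein is susceptible needs checking, as the evidence across this family is thin. He should grow new cells, break half with cocktail and half without, and measure both straight away, unfrozen. He should also expose some cocktail-free extract to the original dose for the same time. If leaving it out reveals activity and putting it back suppresses activity, the gene works. Questions about iron or annotation should wait for that answer.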